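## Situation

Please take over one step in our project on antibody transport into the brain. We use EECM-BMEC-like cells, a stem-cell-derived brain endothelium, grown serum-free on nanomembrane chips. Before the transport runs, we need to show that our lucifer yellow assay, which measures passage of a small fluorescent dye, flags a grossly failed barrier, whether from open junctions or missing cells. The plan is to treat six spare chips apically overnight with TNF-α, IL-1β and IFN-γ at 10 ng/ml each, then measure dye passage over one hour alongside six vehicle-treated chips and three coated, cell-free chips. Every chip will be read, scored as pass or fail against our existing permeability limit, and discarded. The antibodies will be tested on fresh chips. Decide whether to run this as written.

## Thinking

The purpose of this step is narrow: to show that a grossly failed barrier reads above the existing permeability limit. Any side effect of the treatment matters only if it undermines that demonstration.

Besides loosening junctions, TNF-α with IFN-γ can kill endothelial cells, and serum-free culture may make detachment more likely. That would confound a study of junction regulation, but missing cells are explicitly among the failures to be detected. The cytokines could also alter receptor expression and vesicular traffic, which would distort antibody transport. These chips are discarded, however, and the antibodies go on fresh ones, so nothing carries forward.

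Lucifer yellow can be taken up in vesicles as well as passing between cells. Over one hour, that route should contribute little beside diffusion through a grossly open layer, so it is unlikely to imitate failure. The membrane and its coating also resist diffusion, and could in principle keep a ruined monolayer below the limit. A nanomembrane should offer very little resistance to so small a dye, and the coated, cell-free chips test this directly. Medium changes could themselves tear the layer, but the vehicle chips undergo the same handling and would reveal that.

The remaining risk is that overnight apical treatment does too little. From general knowledge of endothelium, this combination at 10 ng/ml each is a strong challenge, and the apical surface is responsive, so substantial leakage is likely, though not certain. Even a weak response would leave an interpretable result. If the cell-free chips failed while the treated chips passed, detection of absent cells would be established, and detection of a damaged monolayer would remain unshown. There would be no false reassurance, and the cost would be a day and some spare chips.

The expected outcome is that vehicle chips pass, cell-free chips fail by a wide margin, and most or all treated chips fail. Staining or viability measurements would explain the damage without changing any score. Confidence in the design is high, and it should be run as written.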